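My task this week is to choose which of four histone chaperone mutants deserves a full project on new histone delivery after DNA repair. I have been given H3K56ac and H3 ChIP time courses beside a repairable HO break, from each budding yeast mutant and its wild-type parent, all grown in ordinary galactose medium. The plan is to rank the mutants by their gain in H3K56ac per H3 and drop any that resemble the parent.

I can't drop anything on these data. Even the parent should look flat, since sirtuins seem to clear newly deposited H3K56ac quickly despite checkpoint signaling. Normal and failed delivery could therefore look identical. I'll rerun the strains with and without 25 mM nicotinamide, maintained from before reassembly, and sample tightly around each strain's repair time because the peak won't last. I'll compare (H3K56ac IP/input)/(H3 IP/input) with time zero at the break and an uncut site. The precedent is slim, so I'll confirm a local peak in the treated parent before ranking, and weigh H3 recovery too.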